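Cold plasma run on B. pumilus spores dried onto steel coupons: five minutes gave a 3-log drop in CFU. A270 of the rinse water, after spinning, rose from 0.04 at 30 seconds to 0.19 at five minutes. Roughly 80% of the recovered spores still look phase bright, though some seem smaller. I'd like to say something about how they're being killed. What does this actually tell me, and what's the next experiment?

It suggests that most spores die without losing their core contents. You killed 99.9% while 80% stayed bright, so wholesale rupture isn't the main route. The A270 rise could be DPA from the dark minority or material etched from the coats. Smaller spores would fit etching, but need measuring.

First check recovery with chamber counts from treated and untreated coupons, since spores lost or stuck to the steel look like kill. Then run one time course, say 0, 0.5, 1, 2 and 5 minutes with a gas-only control, and split each sample:

- Measure released DPA by terbium fluorescence, as a percentage of the boiled total. Kill running well ahead of release argues against leakage as the cause.
- Heat at 80°C for 30 minutes and measure DPA again. Extra release compared with untreated spores points to a weakened inner membrane.
- Add nutrient germinant and watch for phase darkening. Normal germination without colonies suggests damage to DNA, core proteins or membrane. If they stay bright, try calcium DPA, as restored counts would implicate the germination machinery.

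If membrane damage doesn't show, treat a coupon under a UV-transparent fused silica window to see how much killing UV alone explains.

For now, you can say that inactivation occurred largely without loss of refractility and was accompanied by release of UV-absorbing material.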